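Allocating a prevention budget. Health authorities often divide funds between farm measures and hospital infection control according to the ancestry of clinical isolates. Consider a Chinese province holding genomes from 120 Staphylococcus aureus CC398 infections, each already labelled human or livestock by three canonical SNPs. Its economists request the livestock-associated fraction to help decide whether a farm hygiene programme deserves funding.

The province is in China, where a separate animal-adapted clade, including pig MRSA, types as human. The existing labels could therefore undervalue farm measures. Reclassify the genomes in a recombination-masked core-genome tree with international references and regional human and animal isolates, including methicillin-susceptible ones. Identify the regional animal clade by supported clustering, corroborated by missing immune evasion genes and tet(L), without requiring tet(M). Then calculate (classic livestock + regional livestock) / all isolates, reporting unresolved cases separately. This fraction measures ancestry, so estimating preventable infections also requires exposure histories.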